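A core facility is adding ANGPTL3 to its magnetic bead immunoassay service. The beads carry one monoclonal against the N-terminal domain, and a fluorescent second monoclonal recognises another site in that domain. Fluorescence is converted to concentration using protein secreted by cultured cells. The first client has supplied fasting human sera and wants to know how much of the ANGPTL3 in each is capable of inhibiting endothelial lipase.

Start from what lights up a bead. Any molecule bearing both epitopes does, so with monomer mass M and trimer mass T, the reading is roughly M + T. Only trimers appear to inhibit the lipase. The standard is mostly trimer, but serum appears to be mostly full-length monomer. The overestimate, (M + T)/T, therefore exceeds two, wherever the epitopes lie.

To remove M, demand two copies of one epitope. Put the same monoclonal on the bead and on the fluorophore. A monomer spends its only site on capture, while a trimer has sites to spare. Calibrate against trimer checked by mass photometry, and divide ng/mL by 190 for nM.

This reasoning makes testable predictions. Serum separated by size exclusion should give one early peak, ahead of the larger peak seen with the original pair. Added wild type should raise the early peak, and added L124A monomer should barely affect the new assay. Larger oligomers also count, and ANGPTL3/8 may, so test that complex purified. Evidence for monomer predominance is limited, so report both readings.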